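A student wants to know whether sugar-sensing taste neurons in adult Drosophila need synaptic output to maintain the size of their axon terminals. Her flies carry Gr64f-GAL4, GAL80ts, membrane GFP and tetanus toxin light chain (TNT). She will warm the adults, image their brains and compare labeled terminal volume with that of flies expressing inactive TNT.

Minimize the toxin dose: age adults eight days at 17°C, then induce for about four at 27.5°C.

This follows from what sets the measurement. Volume difference equals silencing effect plus injury effect, and inactive TNT removes both, so it cannot separate them. You must therefore make injury small. Injury rises with youth and toxin expression, and expression rises with temperature, so older flies and brief, mild warming are preferable to a week at 30°C.

These values come from one olfactory neuron class, so check that your taste axons remain intact and their output is blocked.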